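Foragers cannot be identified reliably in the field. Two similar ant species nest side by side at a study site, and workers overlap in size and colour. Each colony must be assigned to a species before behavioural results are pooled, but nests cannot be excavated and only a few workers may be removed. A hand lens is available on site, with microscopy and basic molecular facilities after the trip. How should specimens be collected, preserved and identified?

Collect three to five workers from each nest into ethanol, identify them under the microscope, and confirm one per colony by COI barcoding. Treat hand lens identifications as provisional, and record all behaviour by colony so that species can be assigned afterwards.

Take workers as they emerge from the entrance, since passing foragers may belong next door, and do so after the behavioural trials to avoid disturbance. Include large workers if size varies, because many keys depend on them. Mark and photograph each entrance, as GPS cannot separate adjacent nests, and sample doubtful entrances separately. Clean the forceps between nests.

Use one 2 ml screw-cap tube per nest, filled with 95 to 100% undenatured ethanol. Put a pencil label inside giving the colony code, date and locality. Replace the ethanol after a day or two, keep the tubes cool and dark, and store them at −20 °C on return. Pure propylene glycol is a good substitute if transporting ethanol is restricted.

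In the laboratory, point-mount two workers per nest and use a regional key at about 40 to 80 times magnification, blind to the behavioural results. Hairs, sculpture, petiole shape and ratios such as scape length to head width are usually more reliable than colour or size. Handle specimens gently, because diagnostic hairs rub off.

Extract DNA from the legs of another worker, or the whole body minus the gaster if it is tiny. Amplify with LCO1490 and HCO2198, include a negative control, and sequence both directions. If amplification fails, dilute the extract tenfold or try LepF1 and LepR1. Compare the sequences with expertly identified vouchers in BOLD, looking for two clusters that match the morphology.

Pool colonies where both methods agree. Close relatives can share mitochondrial haplotypes or hybridise, so refer conflicts to a specialist or add nuclear markers, leaving those colonies out until resolved. Keep the mounted workers as vouchers.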